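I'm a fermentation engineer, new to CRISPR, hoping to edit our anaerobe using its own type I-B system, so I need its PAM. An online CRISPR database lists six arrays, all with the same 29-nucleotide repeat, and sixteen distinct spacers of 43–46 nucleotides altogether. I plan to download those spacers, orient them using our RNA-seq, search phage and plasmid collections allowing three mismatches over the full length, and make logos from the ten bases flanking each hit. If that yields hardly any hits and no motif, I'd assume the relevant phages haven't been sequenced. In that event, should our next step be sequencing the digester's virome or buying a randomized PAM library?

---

Sixteen spacers is a small sample, and phages of anaerobes are poorly represented in databases, so an empty search could be real. Orientation is unlikely to cause it, since searches cover both strands and the RNA-seq should settle direction. Before blaming the collections, though, the downloaded sequences need to be true spacers.

Their length is suspicious. Type I-B spacers are usually in the mid to high thirties, making 43 to 46 about eight bases too long. A 29-base repeat is plausible by itself, but I-B repeats of about 37 also occur, and moving eight bases from spacer to repeat would give a 37-base repeat with ordinary spacers of 35 to 38. Automated annotation sets boundaries by agreement among repeat copies, which works best in long arrays. These six arrays average fewer than three distinct spacers each, so one degenerate terminal repeat could easily shorten the consensus.

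If that happened, each listed spacer carries roughly eight bases of repeat that its target lacks. Those would contribute about six mismatches, so even a perfect protospacer would usually fail the three-mismatch limit. Any surviving hits would also have one flank displaced, potentially putting the PAM outside the ten bases used for the logo. A new virome searched with the same queries would fail in the same way.

Misplaced boundaries are thus a likely explanation, though unproven, and neither purchase should come next. Pull the arrays from the genome and align the listed spacers at each end, looking for shared bases that belong to the repeat. Trim those, repeat the search, and examine the bases immediately on the 5′ side of the corrected protospacers. If the boundaries prove correct, or the trimmed spacers still give too few hits, buy the randomized PAM library and build it around a verified spacer, since it measures function without depending on finding the right phages.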